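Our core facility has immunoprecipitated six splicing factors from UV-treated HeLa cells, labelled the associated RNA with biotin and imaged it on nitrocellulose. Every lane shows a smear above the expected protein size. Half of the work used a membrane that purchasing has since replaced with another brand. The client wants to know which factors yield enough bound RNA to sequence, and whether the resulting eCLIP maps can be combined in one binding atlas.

Each smear forms when labelled RNA stops on the membrane during transfer. Much of it stops because it is crosslinked to protein, but some products also hold non-crosslinked RNA. Expect this to supply roughly a tenth of the signal, and occasionally a fifth or more. Those figures rest on few products, so check ours before advising the client.

1. Immunoprecipitate each factor from equal amounts of irradiated and unirradiated cells, and ligate biotinylated cytidine in place of the RNA adapter. The unirradiated sample reveals what appears without crosslinking.
2. Run each pair together, splitting the material across both brands, and detect by chemiluminescence. Retention on one product does not predict retention on another.
3. Measure the intended excision region in both lanes at one unsaturated exposure, and subtract local background. Saturation would shrink the apparent difference.
4. Divide the irradiated signal by the unirradiated signal. The reciprocal approximates the UV-independent share, which should not count towards a factor's yield.
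5. Investigate ratios below about five, which is a guide and not a validated cutoff. Control signal that drops on the other brand implicates the membrane. Two faint lanes suggest poor crosslinking or recovery.
6. Search input libraries for foreign sequences, because membranes can carry RNA of their own and inputs receive adapters only after transfer. A brand that is cleaner in this respect may retain more sample RNA.
7. Before combining or discarding data, make replicated libraries on both brands. Compare peak fold-enrichment over size-matched input, recovery of significant peaks, and enrichment of repetitive and abundant RNA families. If the brands agree about as well as replicates on one brand, retention is unlikely to distort the atlas.

Visible background generally changes eCLIP enrichment little, although this may not hold without input normalization. Tell the client that transfer enriches for crosslinked RNA and leaves a product-dependent remainder.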